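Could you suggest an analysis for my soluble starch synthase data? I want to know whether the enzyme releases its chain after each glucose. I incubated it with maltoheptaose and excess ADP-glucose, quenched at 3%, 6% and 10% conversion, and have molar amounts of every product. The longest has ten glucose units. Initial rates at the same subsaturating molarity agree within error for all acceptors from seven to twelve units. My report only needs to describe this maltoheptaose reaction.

Most people would first compare the products with a Poisson distribution, and here that is right. It misleads when products react faster than their acceptor, as with barley granule-bound starch synthase, whose activity jumps at eight units. Your rates are flat across every length you formed.

For each conversion x, calculate m = −ln(1 − x). The expected fraction of chains with j additions is exp(−m)m^j/j!, so roughly x/2 of products should carry multiple additions. Agreement supports release after each glucose. An excess that persists toward zero conversion supports processivity.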